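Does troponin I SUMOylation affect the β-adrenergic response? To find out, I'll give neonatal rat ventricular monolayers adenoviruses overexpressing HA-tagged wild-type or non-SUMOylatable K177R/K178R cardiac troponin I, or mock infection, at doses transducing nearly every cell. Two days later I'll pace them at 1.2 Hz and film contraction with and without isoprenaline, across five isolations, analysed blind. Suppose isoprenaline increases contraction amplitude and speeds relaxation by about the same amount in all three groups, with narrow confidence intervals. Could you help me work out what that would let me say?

With a null result, my first thought is whether the introduced protein gets into the myofilaments, since otherwise all three groups would be contracting with endogenous troponin I. That would require the tag or substitutions to prevent assembly, which is unlikely. Virally expressed troponin I readily competes for thin-filament sites, small terminal tags are generally tolerated, and lysine-to-arginine changes preserve charge and here lie outside the main regions anchoring it to troponins C and T.

Neonatal myocytes are also actively building sarcomeres, and nearly every cell is transduced. I would expect substantial, though incomplete, replacement after two days. That would dilute a mutant effect, but a sizeable one should still show against narrow confidence intervals. An immunoblot of the myofilament fraction would put a number on the replacement.

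The key comparison is mutant against wild type, which share the virus, tag and overexpression. Their agreement with mock indicates that the manipulation itself leaves the response intact. Report the mutant-minus-wild-type difference in each isoprenaline response with its confidence interval, using the five isolations as your replicates.

You could say that expressing non-SUMOylatable K177R/K178R troponin I does not appreciably alter the isoprenaline-induced increase in contraction amplitude or acceleration of relaxation in paced neonatal rat myocytes. That argues against a major role for SUMOylation at these sites in those responses.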